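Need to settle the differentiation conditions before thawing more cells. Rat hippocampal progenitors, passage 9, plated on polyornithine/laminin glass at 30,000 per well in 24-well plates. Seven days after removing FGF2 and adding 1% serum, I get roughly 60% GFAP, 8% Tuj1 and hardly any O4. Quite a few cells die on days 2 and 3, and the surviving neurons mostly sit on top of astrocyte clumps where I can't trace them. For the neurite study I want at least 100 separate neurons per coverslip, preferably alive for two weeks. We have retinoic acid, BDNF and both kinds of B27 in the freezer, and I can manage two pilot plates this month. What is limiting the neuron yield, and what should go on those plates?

The main limit is probably your medium: serum favours astrocytes, and abrupt FGF2 withdrawal without neuronal support kills cells. Clumping then hides the survivors. Even 8% should give hundreds of neurons, so spacing and survival matter most.

On plate one, use DMEM/F12 with N2 and 2% B27 without vitamin A, so you control retinoid exposure. Compare no serum, 0.1% and 1%, each with or without 1 µM retinoic acid. Add your current condition and a retinoic acid, 0.1% serum condition with FGF2 tapered to 2 ng/ml for the first two days. That gives eight conditions in triplicate. My bet is on the taper. Score traceable Tuj1 cells per coverslip on day 7.

On plate two, run the winner at 7,500, 15,000 and 30,000 cells per well, with or without 20 ng/ml BDNF, fixing duplicates on days 7 and 14. After six days, replace retinoic acid with B27 containing vitamin A. Change half the medium every two to three days.

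Use acid-washed glass and fresh laminin at 10 µg/ml for both, since neurons riding on astrocytes often indicate poor adhesion. If sparse cultures die, suspend the coverslips over an astrocyte feeder layer. If every condition gives few neurons, thaw an earlier passage.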